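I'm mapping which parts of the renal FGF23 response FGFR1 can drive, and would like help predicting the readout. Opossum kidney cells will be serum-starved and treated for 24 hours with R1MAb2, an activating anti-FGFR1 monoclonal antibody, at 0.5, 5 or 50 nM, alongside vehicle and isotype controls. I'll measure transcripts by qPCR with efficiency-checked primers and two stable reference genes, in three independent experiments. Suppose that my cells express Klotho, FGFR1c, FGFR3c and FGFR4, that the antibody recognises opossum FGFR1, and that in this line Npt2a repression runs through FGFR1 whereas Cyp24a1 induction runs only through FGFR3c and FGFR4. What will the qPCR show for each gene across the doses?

I start from what the antibody engages. It recognises opossum FGFR1, and an agonist antibody activates the receptor by bringing receptor molecules together. That should drive the branch that represses Npt2a, while Cyp24a1 would need a signal from FGFR3c or FGFR4.

Could the antibody reach those receptors too, especially with Klotho present? They are related proteins, and cross-activation would wrongly credit FGFR1 with their effects. But Klotho broadens the response to FGF23 by binding that ligand and its receptors, and it does not give an antibody a new epitope. The antibody would need to bind FGFR3c or FGFR4 productively at 50 nM or less, or recruit them into enough mixed dimers to drive transcription. Nothing here points to either, and an antibody that clusters FGFR1 should mainly make FGFR1 pairs. I regard this as unlikely to alter the result.

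I also wonder whether the highest dose could give a weaker response, since excess bivalent antibody can occupy receptors singly, and 24 hours allows some receptor downregulation. Either might flatten the top of the curve, but abolishing repression would require losing most signalling for much of the incubation. I would not expect that across this ordinary dose range.

So I predict that Npt2a mRNA will fall relative to both vehicle and isotype, probably modestly at 0.5 nM, more clearly at 5 nM, and near a plateau by 50 nM, although the exact size depends on potency in these cells. Cyp24a1 should stay at control levels at all three doses, and isotype should match vehicle for both genes. A parallel FGF23 treatment would confirm that Cyp24a1 was inducible in those cultures. The reading would be that FGFR1 activation is sufficient for Npt2a repression but does not reproduce Cyp24a1 induction.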